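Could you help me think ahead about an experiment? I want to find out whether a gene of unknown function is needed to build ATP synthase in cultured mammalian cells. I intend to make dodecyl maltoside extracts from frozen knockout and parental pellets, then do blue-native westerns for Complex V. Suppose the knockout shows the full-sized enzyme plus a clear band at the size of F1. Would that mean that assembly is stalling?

That band alone would not establish it. Free F1 turns up on blue-native gels in some extracts prepared like yours, including those of HeLa S3 cells. The probable explanation is that Coomassie G-250 pulls some F1 off Fo, so your band could come from enzyme that was fully built.

I would divide both the knockout and parental extracts and run blue-native and high-resolution clear-native gels in parallel. Use 3–12% gradients with a 3% stack, and put 10 µg of protein in every lane. Adopt the entire clear-native recipe before adjusting anything: no Coomassie, mixed anionic and neutral detergents in the cathode buffer, and a tenth of a volume each of 50% glycerol and 0.1% Ponceau S added to the sample.

Detect with anti-ATP5A, because antibodies to Fo cannot see the free head, and calculate the F1-to-holoenzyme ratio in each lane. If the ratio holds across methods, look to the sample or its freezing and extraction, and ask whether the knockout exceeds the parent. If it drops on clear-native, that points to a blue-native artefact, and you should make clear-native your first choice to try for measuring assembly.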